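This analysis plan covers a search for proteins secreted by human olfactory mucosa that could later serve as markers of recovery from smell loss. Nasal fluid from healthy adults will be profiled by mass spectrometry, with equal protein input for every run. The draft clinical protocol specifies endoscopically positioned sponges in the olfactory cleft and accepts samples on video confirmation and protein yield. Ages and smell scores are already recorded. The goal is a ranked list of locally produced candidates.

Neither acceptance criterion identifies the tissue that supplied the protein. Respiratory mucus is also rich in protein, and it probably dominates a cleft sponge because olfactory mucosa is discontinuous and hard to reach. With equal input per run, that background could push Bowman's gland products below detection. Head-down lavage with a small volume can be expected to raise the gland marker lipocalin 15 (LCN15) by about an order of magnitude per unit protein, so it will be our provisional method.

That expectation rests on sparse evidence for a single protein. We will first pilot lavage and cleft sponges on opposite sides of the nose, assigning sides at random.

For lavage, participants will kneel face down, forehead touching the floor. One nostril will receive 1 mL of saline warmed to 37°C. After holding still for one minute, participants will rise and let the fluid run into a tube, which will be plunged into liquid nitrogen and transferred to −80°C. Upright and high-volume rinses will not be accepted as substitutes. Everyone will also provide respiratory mucus on a sponge kept in the nostril for ten minutes.

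Before profiling, we will measure total protein and LCN15 in every specimen. ELISA dilution series will begin near 2.5 µg/mL of protein, and confirmatory blots near 2 µg per lane. We will calculate two quantities.

Normalized abundance = target concentration ÷ total protein concentration.

Enrichment = normalized abundance in the specimen ÷ normalized abundance in that participant's respiratory mucus.

The first cancels saline dilution, and the second indicates origin. Lavages should show LCN15 enrichment of some dozens of times, and weak enrichment will trigger a review of positioning.

The final method will be selected on enrichment of LCN15 and the pilot candidates, without preference for higher yield. Candidates will then be ranked by their own enrichment, with age as a covariate. Participants unable to kneel will give sponge samples, which will be analyzed separately.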